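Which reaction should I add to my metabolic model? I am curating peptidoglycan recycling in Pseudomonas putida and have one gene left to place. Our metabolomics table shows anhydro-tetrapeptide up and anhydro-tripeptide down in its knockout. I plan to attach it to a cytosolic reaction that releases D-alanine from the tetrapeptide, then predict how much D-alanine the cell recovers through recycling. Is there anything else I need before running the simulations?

Leave the gene unassigned until you have checked UDP-MurNAc-tetrapeptide, the wall composition and a strain pair that cannot import muropeptides. Your table also fits a periplasmic L,D-transpeptidase, which creates tripeptide stems in the wall before turnover releases them. In that case, your model would release D-alanine on the wrong side of the inner membrane and wrongly shut off cytosolic trimming in the knockout.

Your raw files may already contain the precursor. Use the cytosolic reaction if the knockout accumulates UDP-MurNAc-tetrapeptide at the expense of UDP-MurNAc-pentapeptide, which reflects Mpl ligating untrimmed peptide. Its muramidase-digested sacculi should also retain 3-3 links. With ampG deleted in both parent and knockout, their anhydro-tetrapeptide levels should match in cells and in spent medium.

Use periplasmic transpeptidation if that precursor stays undetectable, the wall loses 3-3 links and tripeptides, and the fragment difference survives ampG deletion.

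These criteria have not been widely tested across species, so verify the chemistry with purified enzyme. If you must simulate now, run both placements and report how much the D-alanine estimate depends on the choice.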